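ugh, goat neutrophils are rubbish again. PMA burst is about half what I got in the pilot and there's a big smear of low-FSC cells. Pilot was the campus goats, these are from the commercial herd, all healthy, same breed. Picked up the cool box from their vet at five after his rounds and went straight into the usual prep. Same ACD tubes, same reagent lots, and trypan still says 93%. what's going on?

My bet is that the blood is old. If the vet bled them early in his rounds, it could have sat for eight hours or more, whereas the campus samples presumably reached you quickly. Neutrophils start dying within hours, even from healthy animals, and you can't count on ACD and a cool box to hold them for a working day. They lose burst and shrink as they become apoptotic, but still exclude trypan, so 93% doesn't clear them.

Next on the list is temperature, since tubes against ice packs or in a hot van also suffer. Ask him when he bled them and how they were packed, and check that the tubes were full, as underfilling leaves excess ACD.

To confirm, bleed a couple of campus goats and prep half immediately and half after the same wait in his box. Compare burst and annexin V/PI, keeping the low-FSC cells in your gate, and look for condensed nuclei on a cytospin. If the held blood reproduces the smear, you have your answer. If not, run fresh herd and campus blood together with a new PMA aliquot before blaming the herd.

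For the next batch, ask him to bleed last or collect the tubes at the farm yourself. Aim to start within two to three hours of the first bleed, keeping them at about 18 to 22 °C. The exact limit for goats is uncertain, so check your longest planned delay against fresh blood. If that timing is impossible, use a whole blood DHR assay, checked the same way, with the same delay for every animal, and don't pool the delayed results with the pilot.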